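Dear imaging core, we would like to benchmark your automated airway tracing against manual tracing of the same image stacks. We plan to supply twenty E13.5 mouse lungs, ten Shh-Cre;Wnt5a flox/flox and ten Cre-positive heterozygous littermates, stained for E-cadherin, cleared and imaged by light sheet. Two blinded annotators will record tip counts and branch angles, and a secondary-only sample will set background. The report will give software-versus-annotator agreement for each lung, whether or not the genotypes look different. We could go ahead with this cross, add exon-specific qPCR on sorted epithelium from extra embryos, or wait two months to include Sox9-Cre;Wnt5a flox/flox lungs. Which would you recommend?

The quantity being reported is agreement between software and annotators on the same image stack. Each lung serves as its own comparison, so the benchmark needs traceable airways and an independent manual reference, whatever produced the branching pattern.

Confirming recombination is standard for conditional mutants because such experiments usually attribute a phenotype, or its absence, to loss of a gene. That reasoning would matter in a study of Wnt5a function. Shh-Cre acts in the epithelium, while much of the lung's Wnt5a is mesenchymal, so these mutants could look nearly normal even after efficient deletion. Here, however, no conclusion depends on deletion or on a genotype difference. Exon-specific qPCR would consume embryos and sorting time, and neither a high nor a low result would alter any agreement score.

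A second driver is ordinarily useful for testing whether a phenotype depends on the timing or domain of deletion, which is also outside this report. Its possible value here would be a wider range of shapes to challenge the software. Yet Sox9-Cre also targets the lung epithelium and offers no assurance of more distorted airways. If the present lungs all look alike, the benchmark will describe performance on near-normal E13.5 morphology, which is still a useful result. Two months is a high price for an uncertain extension of that range.

Manual tracing works as a reference when branches are individually resolvable and the tracers are uninfluenced by the expected answer. At E13.5 the tree is small enough to annotate, and E-cadherin staining with clearing and light-sheet imaging suits its continuous epithelium. The secondary-only sample establishes background, blinding limits bias, and two annotators reveal how much humans disagree with each other. Twenty lungs supply many tips and angles, while reporting each lung separately keeps an occasional tracing failure from disappearing into an average.

The recommended course is to go ahead with the existing Shh-Cre cross as planned, without the qPCR or the wait for Sox9-Cre lungs.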